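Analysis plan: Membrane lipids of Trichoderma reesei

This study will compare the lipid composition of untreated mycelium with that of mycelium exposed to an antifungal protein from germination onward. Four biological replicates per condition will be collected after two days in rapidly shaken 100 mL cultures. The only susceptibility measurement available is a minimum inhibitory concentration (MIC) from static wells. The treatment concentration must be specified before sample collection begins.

The concentration will be fixed by titrating to well below MIC/100 under the actual harvest conditions. Twofold steps will span MIC/16 to approximately MIC/1,000, alongside untreated cultures, and will be extended until weighed biomass shows reproducible partial growth sufficient for extraction.

A conventional MIC/10 could leave no sample. Shaken cultures dosed at inoculation can fail entirely near MIC/60 and lose nearly all their yield at half that dose, despite additional nutrients and spores. Because this rests on a single protein and fungus, our own titration will decide.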